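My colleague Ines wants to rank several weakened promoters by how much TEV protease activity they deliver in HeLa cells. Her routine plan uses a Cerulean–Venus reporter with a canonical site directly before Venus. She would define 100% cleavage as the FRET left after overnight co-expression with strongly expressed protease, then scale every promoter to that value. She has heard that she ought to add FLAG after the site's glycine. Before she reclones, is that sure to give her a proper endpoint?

In this reporter and cell line she can expect nearly complete cleavage, though she should not define it as exactly 100%.

Her present endpoint is the weak part of the plan. A canonical site directly before Venus is only partly cut in HeLa cells, even at high protease doses. More than half of the FRET remains, with wide scatter between cells. Calling that complete would inflate the cleavage assigned to each promoter and squeeze the ranking into a narrow, noisy range. Swapping the P1′ glycine for methionine would be worse, since it nearly abolishes cutting.

Glycine followed directly by FLAG brings FRET close to zero with much less protease plasmid, and it preserves the released Venus. For her reference well, she should use 100 ng each of reporter and strongly expressed protease plasmid per roughly 500,000 cells, and leave them overnight.

Ines should reclone with FLAG after the glycine, use that reporter for every promoter, and rank the promoters by fractional FRET loss relative to reporter-only cells.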